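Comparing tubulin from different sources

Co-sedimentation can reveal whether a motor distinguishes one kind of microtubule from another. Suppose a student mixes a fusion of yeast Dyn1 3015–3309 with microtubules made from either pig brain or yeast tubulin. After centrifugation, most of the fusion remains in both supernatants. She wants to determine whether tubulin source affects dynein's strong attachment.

A pelleting curve arises because bound protein sediments with the polymer while free protein stays in solution. With polymerized tubulin T in excess, fraction bound = Bmax × T/(Kd + T), where Bmax is the plateau. The fitted Kd describes whichever conformation the construct adopts.

For dynein, that conformation depends on the alignment, or register, of two stalk helices. Four residues can switch it, and 3015–3309 behaves as the weak 89:82 register. Adding more tubulin would therefore improve the measurement of the wrong state.

The student should graft Dyn1 3097–3220 into seryl-tRNA synthetase, directly between 23 residues of its outgoing helix and 29 of its return helix. Alternatively, she can retain the stalk in a 3019–3309 fusion, cross-linked through K3077C/A3250C and kept non-reducing.

She should then titrate each polymer and fit both curves. On standard microtubules, the graft should have a Kd near 1 µM, roughly an order of magnitude tighter than her original fusion. That gap rests on limited evidence and may vary with tubulin source, so she should run the original alongside it.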